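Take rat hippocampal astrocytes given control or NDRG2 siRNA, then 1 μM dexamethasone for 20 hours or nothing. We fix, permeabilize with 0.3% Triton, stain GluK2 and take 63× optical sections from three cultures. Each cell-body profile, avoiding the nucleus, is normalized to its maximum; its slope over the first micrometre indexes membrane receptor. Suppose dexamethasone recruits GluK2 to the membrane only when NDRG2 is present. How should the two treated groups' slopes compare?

Start with what recruitment does to a profile running from the cell edge inward. When most GluK2 is intracellular, the signal climbs gradually towards a maximum deeper in the cell. When receptor accumulates at the membrane, the signal reaches much of its maximum almost immediately. Normalization removes overall brightness but preserves that difference in shape, and a lateral resolution of roughly 0.25 μm is enough to see it within the first micrometre.

The risk I would weigh most is geometry. Dexamethasone and NDRG2 knockdown could both affect the cytoskeleton, and a thicker, more abrupt edge gives a steeper rise for almost any protein. However, both treated groups receive the same steroid, and your untreated groups reveal any effect of knockdown alone. To mislead you, a shape change would have to depend on both treatment and NDRG2 and be comparable to the redistribution itself. That is possible, but nothing here suggests it, and optical sections through the cell body limit the influence of thin, spreading margins. A general cytoplasmic counterstain would check it cheaply.

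Triton also lets the antibody reach internal receptor, so you are measuring peripheral enrichment, which can include vesicles just beneath the membrane. That limits how strongly you can claim surface insertion, but it would not reverse the effect of real recruitment, and the internal signal gives your normalization a useful reference.

You should therefore see a steeper initial rise in the dexamethasone-treated control siRNA cells than in the treated NDRG2 siRNA cells. The control slope should exceed its untreated baseline, while the knockdown slope should stay near its own baseline. If knockdown is incomplete, expect a small residual increase, still below that of the treated controls.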